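A surgeon might assume that the customary aortic clip in pregnant rats restricts flow moderately, since deficits days later are fairly mild. In fact, it nearly stops downstream flow on placement, and the circulation probably compensates afterwards.

Delay also disguises events in non-growing yeast living on labelled formate. Their metabolites take up label and can then lose it, probably through dilution with old carbon as the cells starve. Neither endpoint faithfully reports the beginning.

**Worked case.**

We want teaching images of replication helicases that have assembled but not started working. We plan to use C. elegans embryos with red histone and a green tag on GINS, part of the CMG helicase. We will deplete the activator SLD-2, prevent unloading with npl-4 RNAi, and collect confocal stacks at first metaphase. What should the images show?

The picture is taken well after the state it should illustrate arises, and intermediate states need not last. GINS recruitment is the counterpart of the initial flow drop or the labelling peak. Whether it lasts must be known from observation: after SLD-2 depletion, little CMG remains at mitosis, possibly because inactive complexes are unstable. Expect nearly blank chromosomes in the green channel, which students would misread as failed assembly.

Mitotic loss under npl-4 RNAi can follow either assembly or activation failure. To show the difference, omit that RNAi and film the female pronucleus from the end of meiosis II through decondensation. Put cdc-45 RNAi embryos alongside. Both depletions prolong condensation, but GINS persists on the chromosomes without SLD-2 and is absent without CDC-45.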